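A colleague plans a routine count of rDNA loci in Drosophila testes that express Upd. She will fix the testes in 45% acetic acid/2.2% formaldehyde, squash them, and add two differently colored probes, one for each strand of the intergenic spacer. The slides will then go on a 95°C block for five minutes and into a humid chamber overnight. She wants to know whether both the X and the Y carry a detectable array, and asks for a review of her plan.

The usual approach is to fix in 45% acetic acid, and its flaw appears when a signal is meant to show that one DNA strand has been selectively removed. That is the case in chromosome orientation FISH, where the specimen is never heat-denatured and probes should bind only after a BrdU-containing strand has been digested. In fly testis squashes, going by bench experience rather than a measured comparison, the 45% fixative gives signal in that assay even without BrdU.

Her tissue and paired probes resemble that experiment, but her slides spend five minutes at 95°C. She is deliberately separating the strands so that both probes can bind, and she is asking only where the sequence lies. Any DNA exposed during fixation is DNA she intends to expose anyway, and nothing in her count depends on which strand is parental.

This is ordinary heat-denatured DNA FISH, for which her fixative works. She should fix in 45% acetic acid/2.2% formaldehyde as planned and score the spacer signals on the X and Y.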